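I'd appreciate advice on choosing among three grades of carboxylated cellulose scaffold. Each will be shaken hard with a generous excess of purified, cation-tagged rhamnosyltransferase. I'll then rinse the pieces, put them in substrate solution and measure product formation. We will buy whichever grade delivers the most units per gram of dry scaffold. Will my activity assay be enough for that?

Your readings will come directly from enzyme working on the rinsed scaffolds. Trouble arises in this system when binding is inferred from activity leaving solution, which gives about twice the yield and half the effectiveness of a protein balance. No depletion figure enters your ranking, so it holds whatever happens to the unbound enzyme, and you need no protein assay.

Test all three grades under identical conditions, divide each piece's total activity by its dry mass, and buy the grade with the highest value.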